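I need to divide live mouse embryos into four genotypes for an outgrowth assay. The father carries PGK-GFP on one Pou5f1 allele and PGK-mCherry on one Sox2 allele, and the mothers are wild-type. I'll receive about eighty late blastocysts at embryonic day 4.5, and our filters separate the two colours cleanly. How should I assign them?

Bleed-through could create false double positives, but your filters take care of that.

Markers lodged in developmental genes do raise a question of timing, since they can remain faint until their hosts are strongly transcribed, perhaps owing to neighbouring regulatory DNA. PGK reporters emerge around eight cells at Pou5f1 and only in blastocysts at Sox2, so a morula from your cross could conceal its red allele. That error requires looking before one of the onsets, however, and day 4.5 is past both.

Simply sort by colour. Image each embryo in both channels, and move it to a drop for green only, red only, both or neither. The genes are on different chromosomes, so expect about twenty in each class, give or take sampling. Taking each host's timing separately, both reporters are ready to read on the day your embryos arrive.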